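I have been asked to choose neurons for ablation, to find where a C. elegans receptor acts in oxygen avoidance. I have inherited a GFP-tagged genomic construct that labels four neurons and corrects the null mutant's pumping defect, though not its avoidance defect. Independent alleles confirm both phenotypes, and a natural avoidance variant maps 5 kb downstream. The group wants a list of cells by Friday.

Most people would add the downstream interval and ablate whatever glows. But mapping reveals only sequences that differ between strains, and essential shared elements could lie much farther out on either side. I will first co-inject overlapping fosmids supplying roughly 25–40 kb both upstream and downstream, with single-fosmid, compact-construct and marker-only controls. Those distances rest on one locus, so I will trim each end once avoidance is rescued. The list must wait for a tagged version that restores avoidance, because our present reporter may miss the very neurons we want.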